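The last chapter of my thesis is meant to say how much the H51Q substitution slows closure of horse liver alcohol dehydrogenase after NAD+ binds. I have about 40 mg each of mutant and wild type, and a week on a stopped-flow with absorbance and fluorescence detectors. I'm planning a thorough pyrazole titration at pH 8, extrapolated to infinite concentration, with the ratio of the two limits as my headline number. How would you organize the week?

Give half of it to trifluoroethanol. In H51Q with NAD+, pyrazole's limiting rate is about 30-fold lower than trifluoroethanol's, because a ligand-specific step in forming the ternary complex is slow. That step may be a deprotonation the relay no longer assists. Your ratio would present it as a large closure defect, and a finer titration won't help, since pyrazole curves fit equally well with the slow step before or after binding.

On Monday, prepare both enzymes in 33 mM sodium sulfate with 0.25 mM EDTA, match their pH near 8, and set up to work at 25 °C under nitrogen.

On Tuesday, collect the 293 nm traces with about 11 µM sites, spanning 2–20 mM pyrazole and 0.047–1.8 mM NAD+.

On Wednesday, drop to 2 µM sites and span 4–30 mM trifluoroethanol at several NAD+ concentrations. Use protein fluorescence, with excitation at 290–295 nm and emission at 320–340 nm. Protect this day above the others.

On Thursday, fit each trace to y = a·exp(−kt) + bt + c. With A as NAD+ and B as trap, fit the pyrazole rates to the sequential equation k = klim[A][B]/(KiaKb + Kb[A] + Ka[B] + [A][B]). For trifluoroethanol, use the ping-pong form, which omits KiaKb.

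On Friday, fit both step orders globally. A step before trapping has the same microscopic constants whichever trap follows, so reject models that need very different ones. Keep the wild-type pyrazole data in, as that enzyme fits one mechanism even though its limiting rates differ among traps.

Expect the mutant's apparent defect to shrink greatly with trifluoroethanol. Describe the closure estimates as model-dependent, since a scheme without closure before trapping also fits. Present the slow pyrazole rate as a ligand-specific effect, and take your headline comparison from the global fits of the trifluoroethanol fluorescence.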